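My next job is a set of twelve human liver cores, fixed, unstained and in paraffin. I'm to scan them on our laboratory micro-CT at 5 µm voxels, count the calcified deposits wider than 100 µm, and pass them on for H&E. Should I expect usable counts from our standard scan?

These are specimens soaked in a filler not far from their own density, which probably accounts for the faint internal detail that liver can give. Some laboratories see cells in wax and others see little. If I were tracing sinusoids, I'd pilot narrow cores with long scans, drift correction and phase retrieval. Failing that, I'd freeze-dry fixed tissue before embedding it, at the cost of perhaps 70% of its volume.

But the trouble needs a target that resembles its surroundings, and mine is mineral. Calcium deposits absorb X-rays far more strongly than either wax or tissue, and the smallest I must count spans twenty voxels. The liver could come out uniformly grey without changing the tally.

I expect bright, countable spots. I'll keep the cores in paraffin, run the standard scan, and check the slices as usual when setting the threshold.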